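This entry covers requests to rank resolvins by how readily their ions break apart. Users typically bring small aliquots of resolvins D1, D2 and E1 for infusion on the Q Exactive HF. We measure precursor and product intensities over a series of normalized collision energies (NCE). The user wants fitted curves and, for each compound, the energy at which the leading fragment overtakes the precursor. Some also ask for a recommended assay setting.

A quick fit from NCE 10 upward can produce a ranking built on crossovers that were never observed. Mediator spectra on the HF are often nearly unchanged below about 18, and a smooth curve may invent a slope across that region.

1. Establish each compound's plateau edge with repeated scans at 10, 18 and 20. The evidence for 18 is narrow, so verify it. When 10 and 18 are indistinguishable, skip the interval. When they differ, sample it. When 20 matches too, keep climbing.

2. Look at the plateau spectrum before fitting. If the fragment is already stronger than the precursor, write "crossover unresolved." Extrapolation cannot recover the value, and two such compounds cannot be ranked against each other by crossover.

3. Spend the aliquot just beyond the edge, where new information starts. For an edge near 18, acquire 10, 18, 20, 22, 24, 27, 32 and 40. The point at 10 is enough to document the plateau.

4. Convert signals, extracted within 5 ppm, to fractions of their scan's total so that scans are comparable.

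5. Fit ions individually, omitting settings below the edge so they cannot bend the curve. Use I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)). Here E denotes NCE, while s, δ, μ and σ govern height, shift, position and width. Both σ and E+δ must exceed zero. Supply more than four distinct energies, treating all plateau settings as one.

6. Guard against local minima by running bounded Levenberg-Marquardt least squares over a grid of initial guesses. Accept the result with the smallest Akaike information criterion.

7. Graph residuals by energy and examine both extremes, because systematic error can displace a crossing.

8. Release crossovers and other predictions only above the edge. If an assay setting is requested, give the energy there that maximizes the product of the wanted fragments' curves, which balances their signals.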